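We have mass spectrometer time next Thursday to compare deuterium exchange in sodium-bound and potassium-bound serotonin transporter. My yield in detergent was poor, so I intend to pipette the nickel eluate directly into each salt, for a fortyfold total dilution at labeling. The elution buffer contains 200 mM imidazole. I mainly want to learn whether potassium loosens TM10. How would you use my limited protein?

Spend it on dialyzed samples. Your plan leaves 5 mM imidazole during labeling, and imidazole can raise TM10 uptake in potassium while scarcely affecting it in sodium. Equal carryover could therefore create the very signal you seek. Dialyze into each salt, keeping detergent and lipids constant, and confirm ligand binding. Evidence is too limited to name a harmless concentration, so justifying dilution would require testing both ions with and without imidazole at matched pH. Call TM10 potassium-responsive only if its increase exceeds replicate error once imidazole is gone.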